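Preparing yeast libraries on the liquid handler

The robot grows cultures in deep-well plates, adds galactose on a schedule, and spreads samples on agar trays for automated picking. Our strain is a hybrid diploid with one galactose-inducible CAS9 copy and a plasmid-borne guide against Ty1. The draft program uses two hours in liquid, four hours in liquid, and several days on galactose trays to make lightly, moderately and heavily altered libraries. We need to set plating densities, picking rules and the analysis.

These schedules are unlikely to give three grades of library. Expect about three alterations per clone from each, not counting aneuploidy. Cells that keep cutting mostly die, and most survivors have lost CAS9. Cutting promotes chromosome loss and loss of heterozygosity (LOH), so it probably removes the gene while making a few other changes, after which the genome settles.

1. Make the default program a two to four hour pulse, a wash, and plating on glucose. Most cells survive, and longer exposure adds little. Pick more colonies if you need more events. Repeated pulses are untested.

2. If you retain the galactose trays, load about a thousand times more cells on them. This offsets the killing, but do not budget for richer clones.

3. Genotype CAS9 without making it a rejection rule. Negative clones are generally altered too. Record the event that removed the gene in its own column, because survival selected it.

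4. Cure the guide plasmid before archiving or analysis, because glucose does not fully prevent cutting.

5. Sequence a pilot from each schedule. The planning figures come from few clones, one guide and one background. They may change with extra CAS9 copies and do not apply to haploids.

6. Score a terminal deletion paired with a terminal duplication as one candidate rearrangement, since one translocation can produce both. Use long reads or chromosome gels to confirm candidates and reveal balanced events.

7. Inspect the breakpoints. Nearly all those of deletions and duplications should fall in the targeted repeats. Most LOH boundaries will lie elsewhere, which alone is no evidence of off-target cutting.

8. Report rates only for pulsed wells, as total events divided by clones, assuming one division. Persistent Cas9 makes this approximate. The robot's log cannot supply the exposure on galactose trays, because nobody knows when each lineage lost CAS9.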